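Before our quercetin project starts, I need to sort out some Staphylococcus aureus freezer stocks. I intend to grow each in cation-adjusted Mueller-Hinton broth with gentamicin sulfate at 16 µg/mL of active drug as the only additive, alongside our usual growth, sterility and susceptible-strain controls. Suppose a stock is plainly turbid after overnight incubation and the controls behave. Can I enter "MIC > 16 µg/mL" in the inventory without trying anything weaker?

The only drug in these wells is gentamicin, and that makes your reading sound. It is freely soluble and colorless at this concentration, and its inhibition of S. aureus in standard broth tests is well established to increase with dose. A stock that grows at 16 µg/mL will also grow at 8 or 4.

Growth at a high dose misleads with certain flavonols. Kaempferol, quercetin and galangin inhibit S. aureus in broth within a narrow window, with turbidity coming back at two to four times the MIC. Findings differ among labs, which is why you check those compounds across a full dilution series on your own strain. Whatever produces that behavior, your inventory test contains no flavonol, and the later use of the stocks has no bearing on how they respond to gentamicin.

Run the single concentration with the controls you listed, and enter "gentamicin MIC > 16 µg/mL" for each stock that grows.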